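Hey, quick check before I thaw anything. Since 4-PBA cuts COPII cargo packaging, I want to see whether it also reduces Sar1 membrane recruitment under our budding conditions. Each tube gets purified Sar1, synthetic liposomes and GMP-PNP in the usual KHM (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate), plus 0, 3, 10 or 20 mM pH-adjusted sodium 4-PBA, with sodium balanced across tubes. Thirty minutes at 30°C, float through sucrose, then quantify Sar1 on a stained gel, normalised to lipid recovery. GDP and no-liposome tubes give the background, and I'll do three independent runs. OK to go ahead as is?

The first thing I wonder is whether you could lose Sar1 from the top fraction without any change in recruitment. 4-PBA is a small amphiphile, so it might disturb the liposomes or their flotation. But at pH 7.2 it is almost entirely ionised and a poor detergent, so I wouldn't expect it to dissolve them at 20 mM, and normalising to lipid recovery handles ordinary losses. If it subtly alters the bilayer so that Sar1's helix inserts less well, that is a real reduction in recruitment, which is what you're asking about.

Acidification and added sodium are already dealt with. Could the carboxylate take up the magnesium and change nucleotide exchange? Simple monocarboxylates bind magnesium weakly, and you already have 110 mM acetate, so that should be minor. Aggregated Sar1 or nucleotide-independent sticking could inflate the signal, but your no-liposome and GDP tubes cover those, and a stained gel avoids optical interference from the drug.

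Then I ask whether a real inhibition could go unseen. Without Sec12, loading relies on spontaneous exchange, but full-length Sar1 does load with liposomes and GMP-PNP under conditions like these, and the difference from GDP will show your working range. The drug gets diluted as the liposomes rise, but they also leave the free Sar1 behind, so there is little opportunity for binding to recover. A thirty-minute endpoint could miss a modest slowing, though your question is how much gets recruited under budding conditions, and this measures that.

A flat dose response wouldn't surprise me, since 4-PBA's effect on packaging is attributed to competition at a cargo-binding site on Sec24, which isn't in these tubes. That would still be an interpretable answer. I'm fairly confident the design is sound, so thaw the protein and go ahead as is.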